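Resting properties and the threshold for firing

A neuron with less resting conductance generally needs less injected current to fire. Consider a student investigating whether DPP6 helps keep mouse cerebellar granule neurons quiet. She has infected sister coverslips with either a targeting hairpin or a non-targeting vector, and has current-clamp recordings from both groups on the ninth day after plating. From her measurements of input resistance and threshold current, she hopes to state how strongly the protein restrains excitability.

Her data describe neurons whose electrical development is unfinished. Firing and resting properties level off after roughly a fortnight, and removing DPP6 then has a much larger effect on conductance. Sister coverslips ensure that both groups are equally young, but subtraction cannot uncover a difference that will only emerge later. A weak result on day 9 would say little about mature cells.

She should grow new cultures and record between days 14 and 18, counting from plating. Before comparing groups, she should establish that controls produce sustained spike trains during current steps, with no sodium channel blocker present, and that resting potential and input resistance hold steady from day to day. She should then alternate conditions, measuring conductance as ΔI/ΔV near rest, along with threshold current and capacitance. Mature knockdown cells should be depolarised, have higher input resistance and fire with much less current, while capacitance stays unchanged.

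Support for this timing is thin, and longer hairpin exposure may contribute. Sampling both groups at about 10, 14 and 18 days would check the window locally.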